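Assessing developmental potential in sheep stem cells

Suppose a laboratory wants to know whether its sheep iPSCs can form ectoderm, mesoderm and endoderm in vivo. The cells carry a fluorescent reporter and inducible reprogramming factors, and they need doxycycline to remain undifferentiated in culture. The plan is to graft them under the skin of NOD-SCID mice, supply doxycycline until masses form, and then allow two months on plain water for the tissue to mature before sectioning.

The weak point is the two-month wait, which assumes that an established graft will persist. Tumors from doxycycline-dependent pig iPSCs can start shrinking about three days after the drug stops, even following seven weeks of induction, and a 10 mm mass can be half as wide within a week. This knowledge is anecdotal and confined to one pig line. Whether sheep cells behave similarly is unknown, so let daily measurements set the harvest date.

First, establish the tumors. A workable pig schedule, not known to be the best, is to inject 1.5 million cells, give 2 mg/mL doxycycline in the drinking water for about seven weeks, and harvest one week after withdrawal. Borrow it as a starting point and include spare animals, since with the pig cells only about half of treated mice can be expected to form tumors.

Second, divide the tumor-bearing mice between continued doxycycline and plain water. Record each diameter at the switch and every day afterward. This step matters most, because a weekly check could come after much of the tissue has gone.

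Third, stain tumors from both groups for βIII-tubulin, smooth muscle actin and SOX17, counting only signal in tissue that expresses the donor reporter. Look for neural histology too, as βIII-tubulin alone is weak evidence of ectoderm. Withdrawal might remove only undifferentiated cells, and comparing the groups helps show whether useful tissue is being lost.

Finally, choose the schedule. If all three donor lineages appear on doxycycline, omit withdrawal. If tumors hold steady or grow on plain water, keep the long maturation period. If they shrink only after withdrawal, try stopping the drug as each nears 10 mm, although timing by size has no proven benefit. Collect those tumors at one week, or earlier if they halve or fall to 5 mm.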